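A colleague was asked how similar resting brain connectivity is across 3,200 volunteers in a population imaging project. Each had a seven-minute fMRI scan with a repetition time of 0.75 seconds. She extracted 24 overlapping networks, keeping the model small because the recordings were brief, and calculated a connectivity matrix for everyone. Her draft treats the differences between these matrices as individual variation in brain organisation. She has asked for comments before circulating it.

Refit the data with stochastic PROFUMO (sPROFUMO) at 100 and 150 modes, alongside a 24-mode reference. With this many volunteers, expect sparser matrices and far greater agreement, despite the short recordings. The draft's variation may partly come from making one time course represent several distinct signals, which can generate spurious edges. Larger fits give those signals their own overlapping modes while preserving the broad networks.

Next, establish that the added modes exist. Tally those that are neither empty nor artefactual, at both group and subject level. Classic PROFUMO can prune a large model to around 40, and the stochastic version alone may not prevent losses. Use the whole cohort, omit subject-level SVD reduction, and aim for about 5 mm FWHM smoothing, with equal smoothness in cortex and subcortex. Flag subject-to-group map correlations under 0.1 as possible noise and over 0.99 as possible copies of the prior.

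Pair the maps one to one across fits. Those with a reference partner are primary and the remainder are secondary. Both belong in the matrix, as do the edges joining them. Calculate partial correlations with an initial Tikhonov parameter of 0.01, apply z = atanh(r), and measure agreement by correlating volunteers' upper triangles.

The explanation also needs testing. Weight each recording by one coarse map, take five components by subject PCA followed by group PCA, and apply temporal ICA after concatenation. Find each component's best-correlated mode. Most should lie in the larger fit, though it has more chances to win. Then regress out the remaining coarse time courses and repeat. If preference reverses, the secondary modes probably represent activity shared among networks.

Choose the final size by how well it predicts a trait unused in the draft, under cross-validation. Finally, agreement is not proof of accuracy, since the group prior can inflate it. Recalculate connectivity using regression without that prior, and verify that split halves identify individuals.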